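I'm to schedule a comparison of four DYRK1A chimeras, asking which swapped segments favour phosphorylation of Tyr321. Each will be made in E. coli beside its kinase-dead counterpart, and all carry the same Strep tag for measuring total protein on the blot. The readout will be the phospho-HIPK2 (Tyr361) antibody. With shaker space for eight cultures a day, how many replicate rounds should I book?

Unequal expression is the obvious worry, but the shared tag lets me correct for it, provided each protein is well above background.

What bothers me more is that I'd be ranking one modification against blanks that lack them all. Such blanks look equally clean whether a probe reads one position or several, and repeating the experiment only makes the same ambiguous number more precise.

Here each swap may add or remove phosphorylatable tyrosines. A chimera with extra ones could come top, and I'd wrongly conclude that its new segment promotes activation-loop phosphorylation.

I can't lean on epitope similarity or the antibody's publication record, because it recognises bacterial DYRK1A even when Tyr321 is replaced by phenylalanine. Other autophosphorylated tyrosines are probably responsible, and their share of the wild-type band is unknown. The planned pairs would show tyrosine autophosphorylation and nothing more specific.

I'll hold off booking replicates. The first round goes to wild type, kinase-dead and Y321F, grown together and probed with other candidate antibodies plus general anti-phosphotyrosine. I need a candidate that misses Y321F while that mutant still autophosphorylates elsewhere, and then the same check in each chimera. If none passes, I'll plan the replicates around tandem mass spectrometry.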